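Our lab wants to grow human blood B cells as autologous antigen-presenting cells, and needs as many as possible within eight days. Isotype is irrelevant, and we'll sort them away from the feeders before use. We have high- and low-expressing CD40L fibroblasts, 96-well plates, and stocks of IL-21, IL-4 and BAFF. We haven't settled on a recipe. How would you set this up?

Fibroblast carryover into the assay is the usual concern, but your sort deals with it. The harder part is having several reputed growth aids to choose from. Picking each on its own merits and pooling them works only if they act independently, whereas signals converging on one cell can change each other's effects, even from helpful to harmful.

From your shelf, that approach would select the strong feeder and all three cytokines. It happens that IL-4, even at 1 ng/mL, can reduce viability and yield in CD40L and IL-21 cultures, and does most harm on strong feeders. Why is still conjecture. You would get fewer presenting cells from the richer recipe, and might blame the donor.

Start with 1,000 B cells and a few thousand high-expressing feeders per well, add 10 ng/mL IL-21, and leave the IL-4 in the freezer. BAFF contributes little. Very good cultures expand about a hundredfold in eight days, but confirm growth and presenting ability with your own donors. Plentiful low expressers, around 4,000 per well, become preferable when a project needs IL-4 for IgE switching. For your purpose, begin with IL-21 alone.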